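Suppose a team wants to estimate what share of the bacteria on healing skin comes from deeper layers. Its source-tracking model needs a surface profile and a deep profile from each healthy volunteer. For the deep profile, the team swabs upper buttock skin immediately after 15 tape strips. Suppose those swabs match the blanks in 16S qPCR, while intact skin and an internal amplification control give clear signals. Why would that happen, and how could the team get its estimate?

**Why is the signal missing?** Stripping removed the layers that supply most swab-recoverable bacterial DNA, leaving the model without a deep source.

**Is the deeper skin sterile?** That doesn't follow. Bacteria may be scarce there, or may sit beyond the swab's reach, perhaps in follicles.

**What should change?** Sample the deep source on its own, shallower patch. Ten strips is workable alongside 15-strip wounds, but findings differ between labs. Check several depths against blanks with your tape, and give the model the deepest reliably positive one.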